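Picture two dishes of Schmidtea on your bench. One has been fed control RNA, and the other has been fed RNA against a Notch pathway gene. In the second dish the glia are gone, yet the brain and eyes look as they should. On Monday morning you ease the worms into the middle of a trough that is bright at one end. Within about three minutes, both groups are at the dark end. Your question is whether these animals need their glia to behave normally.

You may be tempted to say they don't. But remember that they have had all weekend to rest. Keep their nervous systems busy for a good while, and worms without glia can arrive late or never, while controls carry on as before. Perhaps transmitters and waste build up, although that idea has not been tested.

So call Monday's run your baseline. Put both dishes on an orbital shaker at 50 to 100 rpm, hang an LED lamp 25 to 30 centimeters above them, and leave them for 20 minutes. Please write down that duration, because a few seconds of rattling is a very different demand. Watch that the water stays cool. Then go directly back to the trough and note every worm's position each minute for five minutes, stragglers included.

Now take after minus before for each group, counting darker as higher, and subtract the control change from the knockdown change. A value below zero is your hidden deficit. This rests on a small body of work, so try your settings on extra controls first, and ease off if they struggle.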